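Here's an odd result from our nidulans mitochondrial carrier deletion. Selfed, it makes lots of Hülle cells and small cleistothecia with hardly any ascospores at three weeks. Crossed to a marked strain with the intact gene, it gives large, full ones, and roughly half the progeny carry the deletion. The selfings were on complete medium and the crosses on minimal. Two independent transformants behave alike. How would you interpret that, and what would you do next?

The likeliest reading is a recessive defect in fruiting body maturation or ascospore formation that the partner complements in the cross. Recovering the deletion in half the progeny shows that those nuclei can pass through meiosis and give viable spores when the intact gene is present. Two transformants make a stray mutation unlikely, although both could inherit a defect from the recipient.

However, you changed medium as well as partner, and complete medium can itself give poor fruiting. First self both transformants and a marker-matched parent on both media, with the cross alongside. Use three plates each, sealed and dark at 37 °C, and count ascospores from ten cleistothecia per plate at two and three weeks. Supplement the selfings fully, since auxotrophies such as argB, trpC and pyrG can impair fertility and are also complemented in crosses.

Add unsealed selfings too, at ordinary depth and on deep agar (40 to 45 ml per 9 cm dish). Strains lacking hmbB need deep, unsealed plates for full-sized cleistothecia, apparently requiring intermediate oxygen restriction. Yours may not, but check colony edges and count again at four weeks.

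If only the deletions fail under all conditions, the defect is real. If they recover on minimal, it depends on nutrition, which is interesting for a carrier. Improvement when unsealed points to aeration. If the parent also fails, blame the medium or background.

For a real defect, reintroduce the gene to confirm rescue, then cross two deletion progeny with complementary markers. That cross should stay barren if the intact gene was responsible. Squashes with a nuclear stain will show where ascus development stops.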